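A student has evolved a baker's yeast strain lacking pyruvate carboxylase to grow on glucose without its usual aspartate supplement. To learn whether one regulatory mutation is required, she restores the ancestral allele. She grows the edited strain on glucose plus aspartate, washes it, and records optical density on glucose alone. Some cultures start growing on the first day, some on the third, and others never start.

**Does the growth show that the mutation is dispensable?**

No. A dispensable mutation should give uniform growth without further genetic change. Scattered lags suggest suppressors, which are new mutations that replace the one she removed. The strain retains its other adaptations, so it may be only one step from growing again.

**Which part of her procedure most needs changing?**

She should take glucose out of the preculture. Aspartate lets every cell grow, but a mutant that uses glucose better can still outgrow its neighbors, and washing does not remove it. She needs aspartate plus a substrate that feeds the same side of the block by another route. Galactose is a candidate, although it could reward the same bypass. She should compare candidates and choose one that supports both strains, preserves the evolved parent's phenotype, and gives the least escape.

**What would support necessity in the repeat?**

Revertants from about eight separately precultured colonies should stay flat for at least five days, while the parent and supplemented controls grow. If any revertant grows, she should sequence the whole reverted gene.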